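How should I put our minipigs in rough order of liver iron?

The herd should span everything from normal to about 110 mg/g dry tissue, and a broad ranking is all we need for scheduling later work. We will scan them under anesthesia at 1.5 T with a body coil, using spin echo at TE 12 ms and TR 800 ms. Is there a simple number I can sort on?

The usual first choice is liver signal divided by muscle signal, and it works here. That division does lose precision in minipigs, on one 1.5 T scanner anyway, when estimating concentrations up to 34 mg/g at TE 12 ms and TR 300–1000 ms. But you want a broad order over the full range, where the two measures rank about equally well.

Take mean signals from 10 × 10 mm boxes in vessel-free liver and paraspinal muscle on the same slice. Sort by liver/muscle, and put the lowest ratios at the high-iron end.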